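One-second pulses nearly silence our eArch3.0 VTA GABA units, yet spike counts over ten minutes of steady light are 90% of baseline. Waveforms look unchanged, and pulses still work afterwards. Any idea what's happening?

Most likely, the cells are silenced at first and then escape, since eArch3.0 inhibition of VTA GABA neurons can fade within a minute of steady light. Stable waveforms and effective pulses afterwards argue against unit loss or lasting damage, but one-second silencing doesn't guarantee ten-minute silencing.

First, replot each unit in one- to five-second bins, including the period after light offset. A minute of silence followed by nine at baseline gives exactly your 90%. I'd consider these causes, in order:

1. The inhibition fades or the cells compensate. Pump current can decline, while pH changes, intrinsic conductances and network input may restore firing. You would see early silence followed by gradual recovery. Try 5 to 15 seconds of light with similar dark gaps and ramped offsets, checking that rebound doesn't cancel the suppression.
2. The light source sags in continuous operation. This can look identical, so measure output at the patch cord for the full ten minutes using the same command signal. If it drops, check the driver settings, or keep the laser warm and gate it with a shutter.
3. Heating offsets the inhibition. This is more plausible above roughly 10 mW, particularly if firing climbs beyond baseline. Run the same protocol in an opsin-negative mouse, and reduce power if its rates change too.
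4. Pooling hides different responses. Some units may stay suppressed while weakly expressing ones are disinhibited. Individual plots will reveal this, and better viral coverage or fiber placement should help.

In your next recording, interrupt the light for one second every minute. If firing jumps in the late gaps, the pump is still working and the cells have compensated. If nothing changes despite stable light, little effective photocurrent remains. I wouldn't simply turn up the power, since that adds heat and may only delay escape.

If you need ten uninterrupted minutes, I'd move to eNpHR3.0 with about 10 mW of 532 or 561 nm light, which can keep these neurons suppressed for half an hour. Its advantage may not hold in every setup, so confirm that late suppression is as deep as early suppression, and check for rebound. Another option is stGtACR2 with about 1 to 3 mW of blue light, also validated over the full duration. When precise timing doesn't matter, hM4Di is simpler.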